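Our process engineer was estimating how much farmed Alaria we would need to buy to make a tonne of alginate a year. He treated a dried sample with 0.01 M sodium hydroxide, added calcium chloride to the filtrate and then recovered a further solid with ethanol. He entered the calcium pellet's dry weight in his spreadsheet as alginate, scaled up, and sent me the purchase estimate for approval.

This estimate could leave us with several times too little seaweed. Pellets from such weak alkali can be mostly non-alginate, with fucose exceeding mannuronic acid. Data are too sparse for a standard correction, so he should hydrolyse portions of both washed solids, since some alginate may have reached the ethanol step, and measure their sugars chromatographically. Alginate in each equals dry mass × 0.907 × the combined mannuronic and guluronic acid fractions, corrected for recovery of a reference alginate. The order should rest on measured alginate per kilogram of dry seaweed, counting only fractions we will keep.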